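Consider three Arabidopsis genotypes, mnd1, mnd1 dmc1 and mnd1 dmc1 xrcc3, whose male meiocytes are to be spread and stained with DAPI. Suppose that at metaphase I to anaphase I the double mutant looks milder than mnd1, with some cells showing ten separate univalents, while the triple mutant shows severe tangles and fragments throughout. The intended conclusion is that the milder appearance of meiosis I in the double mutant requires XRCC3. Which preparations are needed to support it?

Score first-division spreads, and base the conclusion on them.

Later stages become necessary when an improved meiosis I is offered as evidence of repair. In male meiosis of Arabidopsis mnd1 dmc1, a large minority of first-division cells have apparently intact univalents, yet almost every cell contains fragments in the second division. A claim that breaks had been repaired would therefore need spreads made after sisters separate. The conclusion proposed here concerns only how meiosis I looks, and that can be observed directly.

Proceed as follows.

1. Grow the three genotypes together and confirm each plant's genotype. Include wild type and the dmc1 and xrcc3 single mutants, so that normal bivalents, intact univalents and the effect of losing XRCC3 alone are available for reference.
2. Fix young buds, spread the male meiocytes and stain them with DAPI, treating all genotypes alike.
3. Select cells from metaphase I to anaphase I. Match the stages across genotypes, because fragments are easier to see once the chromosomes begin to move apart.
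4. Code the slides and classify each cell as having normal bivalents, apparently intact univalents, mild links or fragmentation, or severe tangles and fragmentation. Do not count uneven distribution of whole univalents as damage, since they segregate at random.
5. For each plant, divide the number of cells in each class by the total scored. Compare the double mutant with mnd1 to establish the milder appearance, then compare the triple mutant with the double to see whether that appearance is lost.

Describe the univalents as "apparently intact", which records exactly what was seen. If removing XRCC3 abolishes that class and brings back severe tangles, report that the milder meiosis I phenotype of mnd1 dmc1 depends on XRCC3.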